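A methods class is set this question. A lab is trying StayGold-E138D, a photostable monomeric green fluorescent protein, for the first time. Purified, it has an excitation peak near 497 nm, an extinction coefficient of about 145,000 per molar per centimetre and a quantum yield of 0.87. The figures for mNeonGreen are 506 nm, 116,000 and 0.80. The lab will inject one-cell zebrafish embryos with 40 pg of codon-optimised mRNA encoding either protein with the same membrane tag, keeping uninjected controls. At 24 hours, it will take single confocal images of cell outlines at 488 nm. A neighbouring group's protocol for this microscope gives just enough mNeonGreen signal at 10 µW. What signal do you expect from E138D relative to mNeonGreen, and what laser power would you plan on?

Multiplying extinction coefficient by quantum yield gives me about 126,000 for E138D and 93,000 for mNeonGreen, a ratio of 1.36. The 488 nm line also sits closer to the E138D peak, so I might expect nearly twice the signal and be tempted to use 5 or 6 µW.

But those figures describe molecules with a finished chromophore. A protein that nearly always folds and matures could have exactly the same specifications as one that seldom does in an embryo. Equal mRNA doses do not guarantee equal numbers of fluorescent molecules, and nothing supplied distinguishes those cases.

Which differences could matter? Both messages are codon-optimised and share a membrane tag, so I have little reason to blame translation or targeting. Photostability offers almost no advantage in one low-power image. Uninjected embryos will establish autofluorescence, but cannot tell me how much protein matured. Twenty-four hours should accommodate a moderate maturation delay, although it will not rescue protein that misfolds or is degraded.

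That last possibility survives. I know as background that mNeonGreen matures quickly and performs well in animals, and that StayGold is naturally a dimer, with E138D breaking its interface. Separating subunits can cost folding efficiency or stability without harming the brightness of the molecules that succeed. This is a risk I am inferring for embryos, and the cooler temperature of zebrafish might soften it. Still, a little over a twofold shortfall in mature protein would more than erase the optical advantage.

The consequences are also lopsided. Since 10 µW is only just enough for mNeonGreen, guessing low could lose the outlines, whereas a few times more power should do little harm in a single exposure.

My prediction, held with only modest confidence, is that E138D will be no brighter than mNeonGreen and may well be dimmer. I would plan on about 30 µW for it, first imaging a few siblings of each group at 10, 30 and 100 µW, and then settle on the lowest power that gives clear, unsaturated outlines.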